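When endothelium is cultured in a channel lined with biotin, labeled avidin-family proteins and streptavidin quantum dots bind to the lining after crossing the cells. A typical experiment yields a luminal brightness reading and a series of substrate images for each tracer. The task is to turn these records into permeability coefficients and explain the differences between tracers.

Assign each tracer a route from its deposition pattern, and compare sizes only within a route. The reason follows from how the signal forms.

Let k be fluorescence per unit of tracer. A segment of volume V at concentration C gives I₀ = kCV. If the substrate traps everything crossing wall area A, its signal grows as dI/dt = kPAC. Eliminating kC leaves P = (dI/dt)(V/A)/I₀.

Nothing in this expression identifies the path. Parallel fluxes add, so P = P(junctions) + P(cell bodies). Junctional sieving makes the first term fall with size but places no limit on the second. Polymer-coated streptavidin dots appear to exploit the second, which is how their baseline value can reach some four times that of a far smaller, albumin-sized protein.

To see which term dominates, register the images to cell outlines. Border lines and corner spots point to the first, and diffuse deposits to the second. The derivation also assumes that all signal is substrate-bound, so dot permeability is apparent until cell removal verifies this. The ratio is not established across cell types or coatings.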